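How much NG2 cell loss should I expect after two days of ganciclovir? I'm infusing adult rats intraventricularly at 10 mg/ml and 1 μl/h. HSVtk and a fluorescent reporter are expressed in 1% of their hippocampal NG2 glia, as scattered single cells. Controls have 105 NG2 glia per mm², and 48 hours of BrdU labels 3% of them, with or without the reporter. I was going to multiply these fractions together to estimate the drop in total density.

Go ahead and multiply them, and expect no measurable change in total density.

That calculation fails when essentially all NG2 glia express HSVtk. In such animals, dying cells are replaced by dividing neighbors that are also susceptible, and continuous high-dose infusion can remove over 99% near the ventricle within two days. In your rats, only one cell in a hundred carries the enzyme, and those cells are isolated. When one dies, the neighbors that fill its place lack HSVtk and can divide safely, so successive waves of killing cannot build up.

First, record the dose. Concentration × flow × 24 gives 10 × 1 × 24 = 240 μg per day.

Second, calculate the density of carriers. This is 105 × 0.01, or about one cell per mm².

Third, multiply by the fraction that divides during treatment. Your BrdU window matches the infusion, so the expected loss is 1.05 × 0.03, or about 0.03 cells per mm². That is far smaller than ordinary variation between rats, and it would remain so even if an occasional adjacent cell died as well.

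Fourth, count cells positive for both NG2 and Olig2 in treated and vehicle animals, since NG2 alone also picks up pericytes and debris. Keep the hemispheres separate because the infused side receives more drug. Tally reporter-positive cells too, although a loss of a few percent in such a rare population will be hard to resolve.

Finally, include drug-treated rats without HSVtk to detect toxicity unrelated to the enzyme. Experience with this system is mixed across labs, so check the prediction by giving BrdU during the infusion. Labeling and total density should both stay close to your vehicle values.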